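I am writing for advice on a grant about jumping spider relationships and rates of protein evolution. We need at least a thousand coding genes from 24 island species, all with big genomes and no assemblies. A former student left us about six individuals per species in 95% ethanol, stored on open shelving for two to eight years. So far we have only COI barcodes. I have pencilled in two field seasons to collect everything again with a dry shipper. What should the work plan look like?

Spiders stored for years in 95% ethanol can still contain enough RNA for good transcriptomes, even without refrigeration. Dehydration probably slows decay, and assembly requires only overlapping pieces. Your shelves could save you both field seasons, so begin with a few specimens, including one from the oldest lot.

1. Set aside a voucher for each species, since extraction consumes the animal. Blot another individual on filter paper and grind it whole in a tube over liquid nitrogen.
2. Isolate total RNA using 900 µl of TRIzol plus 8 µl of glycogen. Scale up for bulky spiders.
3. Run a Bioanalyzer Pico chip and pick the best extracts by their overall size distribution. Many arthropods have a natural break in 28S rRNA that makes integrity scores misleading.
4. Use a low-input protocol to synthesize and amplify cDNA, then build Nextera XT libraries.
5. Retain 500–700 bp fragments by two-sided bead cleanup and sequence 250 bp paired ends. Allow roughly a sixteenth of a HiSeq 2500 rapid lane, or its equivalent, per library.
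6. Assemble in Trinity or rnaSPAdes, run CD-HIT at 90% identity, and predict coding regions from the longest transcripts. Filter out prey and microbes.
7. Search curated arachnid OrthoDB groups using HaMStR at an E-value below 1e-20, and cross-check against de novo OMA groups. For the tree, require at least 200 amino acids and at most 50% missing data per alignment.

Tally complete and fragmented BUSCOs separately, inspect coverage for 3′ bias, and subsample reads to learn whether deeper sequencing would pay.

In the grant, propose a few thousand shared single-copy genes and BUSCO recovery near 90%, conditional on the pilot and perhaps counting partial genes. How often extractions fail is unknown, so your spares matter. Keep a small travel fund for species that fail repeatedly.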